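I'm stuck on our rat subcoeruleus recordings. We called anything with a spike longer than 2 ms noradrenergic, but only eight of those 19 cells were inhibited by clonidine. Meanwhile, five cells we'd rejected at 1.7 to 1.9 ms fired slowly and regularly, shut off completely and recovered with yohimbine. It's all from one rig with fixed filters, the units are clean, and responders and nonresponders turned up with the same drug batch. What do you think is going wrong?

My best bet is that the 2 ms cutoff is the problem. Subcoeruleus noradrenergic cells are scattered among other neurons with overlapping spike widths, and width varies with electrode position even when filters are fixed. Your five narrower cells are probably noradrenergic, and most of the eleven nonresponders probably aren't.

I'd check these in order:

1. Width is admitting other cell types. Plot rate and interspike interval variability against clonidine response for all 24 cells. Faster or less regular nonresponders would support this. Check shape too: ordinary spikes stretch as a whole, while noradrenergic ones, notched or not, tend to have a disproportionately late trough. With each averaged spike's main peak upward, divide the time from onset to trough by the time from onset to the baseline crossing after the peak. Ratios above about 1.7 suggest candidates, but that cutoff is tentative and may shift with nucleus, electrode and filters, so see whether your responders separate before using it.
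2. Some tracks missed the noradrenergic cells. Map your sites onto sections stained for tyrosine hydroxylase or dopamine beta-hydroxylase, and adjust coordinates if nonresponders lie away from labelled somata.
3. The effective dose varied. If failures cluster by rat or pipette, check delivery. Exclude cells tested after earlier systemic yohimbine, which can block the response for hours.

Next time, select for steady firing at roughly 0.5 to 5 Hz regardless of width. Record five minutes of baseline, give clonidine cumulatively from about 5 to 40 micrograms/kg intravenously, and reverse with 0.5 to 1 mg/kg yohimbine, testing one cell per rat. Watch spike height, since blood pressure changes can move the unit.

Some other neurons also carry alpha-2 receptors, so if the groups remain ambiguous, label a few responders and nonresponders juxtacellularly and stain them.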